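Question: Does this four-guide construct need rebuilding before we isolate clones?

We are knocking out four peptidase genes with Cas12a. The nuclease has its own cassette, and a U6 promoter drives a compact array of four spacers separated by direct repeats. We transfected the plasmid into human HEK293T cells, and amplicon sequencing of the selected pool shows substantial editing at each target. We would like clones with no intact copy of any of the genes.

Keep the construct and proceed to single-cell cloning. Compact arrays can underperform in stably transformed rice, where near-complete biallelic editing calls for a dedicated Pol II cassette with hammerhead and HDV ribozymes around every crRNA. Your cells are mammalian, and compact arrays work there, so that concern gives you no reason to rebuild. Results do vary among laboratories, and pooled reads cannot show which edits share a cell. Sequence all four targets in each clone, and retain those in which every allele is disrupted.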